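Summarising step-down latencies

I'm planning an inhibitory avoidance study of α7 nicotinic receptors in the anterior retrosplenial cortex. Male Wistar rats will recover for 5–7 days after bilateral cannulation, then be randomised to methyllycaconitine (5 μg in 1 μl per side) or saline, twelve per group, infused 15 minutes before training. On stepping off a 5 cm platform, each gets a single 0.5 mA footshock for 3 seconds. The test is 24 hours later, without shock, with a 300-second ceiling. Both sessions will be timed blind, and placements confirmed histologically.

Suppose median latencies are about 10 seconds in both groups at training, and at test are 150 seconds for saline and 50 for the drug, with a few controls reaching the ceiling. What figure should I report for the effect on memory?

Latency reflects willingness to move as well as memory, so a drug that changed activity or anxiety could mislead you. Here it would have to cut latency threefold a day after a single local infusion, while leaving it unchanged at 15 minutes, when exposure was much greater. Your matching 10-second training medians make that unlikely. Surgery, restraint and infusion volume are shared by both groups, so they should not create the difference either.

The solution itself deserves a thought. If you use the usual citrate salt, 5 μg in 1 μl is roughly 6 mM, far above what blocks α7 receptors. Other nicotinic subtypes may be affected near the tip, and citrate can lower pH and bind calcium. Tissue buffering and dilution should make the citrate effects brief, though it is sensible to match the vehicle's pH. The concentration limits how firmly you can attribute the effect to α7, but it does not change the measured effect of the treatment.

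The ceiling would bias a mean, because a rat recorded at 300 seconds might have stayed longer. With twelve rats, however, the median lies between the sixth and seventh values, so up to five can reach the ceiling without altering it. A few capped controls leave your 150 seconds intact.

I would report that pre-training methyllycaconitine reduced median 24-hour step-down latency by 100 seconds, from 150 to 50 seconds, consistent with impaired memory formation. Give each group's interquartile range, the number reaching the ceiling, the training medians and a Mann–Whitney comparison with capped values tied. You can also say that median latency was one third of control, provided you keep that as a statement about latency, since seconds are not a linear scale of memory strength. The drug group's rise from 10 to 50 seconds suggests that some retention remained.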